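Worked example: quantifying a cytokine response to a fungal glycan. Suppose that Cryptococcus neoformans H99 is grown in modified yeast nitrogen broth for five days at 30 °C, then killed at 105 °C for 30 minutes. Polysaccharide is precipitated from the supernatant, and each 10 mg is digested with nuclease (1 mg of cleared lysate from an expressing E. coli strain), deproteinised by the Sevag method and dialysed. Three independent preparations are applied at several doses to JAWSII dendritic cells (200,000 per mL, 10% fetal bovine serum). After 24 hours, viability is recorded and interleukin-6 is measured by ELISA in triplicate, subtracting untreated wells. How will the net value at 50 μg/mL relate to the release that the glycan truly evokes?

Subtracting untreated wells removes basal interleukin-6 release and any contribution from the medium, but it leaves the effect of everything that arrives with the polysaccharide. The important addition here is the nuclease, supplied as cleared E. coli lysate. Clearing removes cells and large debris while leaving abundant lipopolysaccharide in small aggregates and membrane fragments.

The later steps are unlikely to remove enough of it. Sevag extraction targets protein, and much of the lipopolysaccharide can remain in the aqueous phase with the glycan. Its aggregates are too large to escape during dialysis. All three preparations receive the same lysate, so they could agree closely, show a convincing dose response and leave viability intact while sharing the contaminant.

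The likely amount is substantial. At 1 mg of lysate per 10 mg of polysaccharide, a 50 μg/mL dose corresponds to about 5 μg/mL of original lysate, assuming similar recoveries. If lipopolysaccharide makes up roughly 0.1 to 1% of that mass, the wells receive about 5 to 50 ng/mL. Dendritic cells generally respond at around nanogram per millilitre levels, and serum supplies binding protein and soluble CD14 that assist recognition. Even 90% removal could leave an active dose, whereas cryptococcal capsular polysaccharide is generally a weak inducer of interleukin-6.

The net value at 50 μg/mL will therefore most likely overestimate the release evoked by the glycan, and bacterial material could account for most of it. The true contribution cannot be recovered from these readings. The preparations should be remade with purified, low-endotoxin nuclease and compared with uninoculated medium carried through the whole procedure. Endotoxin should be measured with a recombinant factor C assay, which avoids interference from fungal glucans. Polymyxin B treatment offers a supporting check, although it will not neutralise bacterial lipoproteins.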